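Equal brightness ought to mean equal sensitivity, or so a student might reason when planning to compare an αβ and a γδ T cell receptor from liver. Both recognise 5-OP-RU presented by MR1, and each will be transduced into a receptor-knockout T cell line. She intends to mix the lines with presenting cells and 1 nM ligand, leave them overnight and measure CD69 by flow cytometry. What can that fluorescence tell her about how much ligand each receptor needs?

CD69 fluorescence reports the protein that has built up since stimulation began, so it depends on dose and time as well as on the receptor. In a transduced line, MR1-reactive receptors that differ about tenfold in early sensitivity can give equal CD69 at 20 hours, at a dose that separates them at 4 hours. Whether this happens because CD69 plateaus or only because the dose is saturating is unsettled, but an early reading works either way.

Sensitivity concerns the dose needed for a given response, so dose must vary. If receptors A and B reach the same mean fluorescence at doses dA and dB, then A is dB/dA times as sensitive as B.

That ratio describes ligand recognition only if both lines signal normally. Plate-bound anti-CD3 bypasses recognition, so similar responses to it exclude a general defect.

She should therefore titrate 5-OP-RU from 0.0001 to 1 nM, read CD69 at about 4 hours alongside 4-hour anti-CD3 wells, and report the dose ratio from the rising part of the curves.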